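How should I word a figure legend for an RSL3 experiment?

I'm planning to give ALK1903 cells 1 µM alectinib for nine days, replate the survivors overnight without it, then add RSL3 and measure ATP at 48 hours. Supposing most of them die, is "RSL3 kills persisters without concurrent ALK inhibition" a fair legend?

No. On that schedule you will be adding RSL3 while ALK is still suppressed. These persisters have low ALK phosphorylation after a day off alectinib, and it comes back by roughly two weeks.

Seed extra vehicle wells, harvest them at RSL3 addition and at 48 hours, and blot phospho-ALK and total ALK next to untreated parental cells and persisters left on alectinib. Your wording requires phosphorylation to be back near the parental level. For the overnight design, write "RSL3 kills persisters in inhibitor-free medium, with ALK phosphorylation still low at dosing".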